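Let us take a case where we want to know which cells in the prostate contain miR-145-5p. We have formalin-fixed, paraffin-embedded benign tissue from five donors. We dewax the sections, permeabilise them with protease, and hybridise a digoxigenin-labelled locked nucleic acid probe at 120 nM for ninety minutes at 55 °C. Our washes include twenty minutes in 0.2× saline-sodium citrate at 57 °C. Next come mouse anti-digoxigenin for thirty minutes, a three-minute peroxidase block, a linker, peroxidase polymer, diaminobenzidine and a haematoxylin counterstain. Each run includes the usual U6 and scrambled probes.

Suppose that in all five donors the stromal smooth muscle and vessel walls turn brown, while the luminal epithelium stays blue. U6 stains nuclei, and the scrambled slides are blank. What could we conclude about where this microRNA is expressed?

Brown marks peroxidase activity, so let's ask what could put it there without miR-145-5p. Endogenous peroxidase, or antibody and polymer sticking to muscle, would also colour our scrambled slides, and those are blank. The probe could bind a related sequence, but that would need an abundant near match surviving a stringent, low-salt wash at 57 °C. That is unlikely, particularly as miR-145 is well established as a smooth muscle microRNA. If it were absent, we would expect blue muscle alongside positive U6.

Could we be missing epithelial signal? Poor access or RNA loss would have to erase it selectively in all five donors while sparing the adjacent muscle. U6 staining in the epithelial nuclei argues against that, although U6 is abundant and cannot show that we would detect a few copies.

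We can conclude that miR-145-5p in benign prostate is concentrated in stromal smooth muscle and vessel walls, most likely their muscle cells and pericytes. In luminal epithelium it is undetectable with this assay, which leaves room for low expression. Measurements from whole tissue will therefore largely reflect how much smooth muscle the sample contains.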